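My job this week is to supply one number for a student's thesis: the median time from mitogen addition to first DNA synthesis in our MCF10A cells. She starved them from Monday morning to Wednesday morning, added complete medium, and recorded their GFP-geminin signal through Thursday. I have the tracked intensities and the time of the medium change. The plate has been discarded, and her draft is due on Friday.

The natural move is to subtract release time from GFP onset. That times APC/C-Cdh1 inactivation, which approximates replication onset in cycling cells but precedes detectable EdU by about an hour after starvation. I will therefore report the median of onset + 1 hour − release time and flag the assumption, since its support is slim. To check it, I will later film released and cycling wells, finish with a 10–15 minute EdU pulse, and fix immediately. The time past onset when median EdU rises and stays above G1 background in released cells will replace my assumed hour.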